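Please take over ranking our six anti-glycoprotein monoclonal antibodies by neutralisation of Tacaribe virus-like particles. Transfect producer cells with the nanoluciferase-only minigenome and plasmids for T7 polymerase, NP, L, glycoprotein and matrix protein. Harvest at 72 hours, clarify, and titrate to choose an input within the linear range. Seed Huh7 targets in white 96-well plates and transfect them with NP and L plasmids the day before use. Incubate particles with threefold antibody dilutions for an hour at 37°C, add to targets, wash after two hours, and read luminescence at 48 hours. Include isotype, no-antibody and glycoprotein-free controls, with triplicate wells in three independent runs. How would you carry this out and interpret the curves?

Light in a target well is standing in for particle entry, so we should trace where else it could come from. Producer cells make nanoluciferase, which is bright and stable, and some will accompany the clarified particles. Antibody cannot neutralise free enzyme, so carryover could resemble a resistant fraction. Here, though, we wash the targets, and their NP and L amplify incoming minigenomes for 48 hours, which should put new signal well above the residue.

Does the glycoprotein-free control represent that residue fairly? It comes from a separate transfection, so its enzyme content may not match exactly. It nevertheless contains the same reporter machinery and undergoes the same wash. With a wide window, which our titration will show, a modest mismatch mainly affects the bottom few percent of a curve and should barely move its midpoint.

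We might also worry about spread after antibody removal. However, the minigenome encodes only the reporter, and the targets receive neither glycoprotein nor matrix plasmid, so entry is limited to one round. Target transfection efficiency will vary between runs, but antibody and reference wells share the same transfected cells. Shed glycoprotein or empty particles could absorb antibody and shift absolute potency, although a common, modest input keeps the comparison useful. The isotype series covers nonspecific effects of added immunoglobulin.

We should go ahead as planned, testing all six against the same particle preparation within each run. We scale signals between the glycoprotein-free and no-antibody controls, fit the curves, and rank by the concentration giving half inhibition, reporting maximum inhibition alongside it. Antibodies that never reach half inhibition are reported as beyond the tested range, and those within run-to-run variation are tied. I am fairly confident that the risk of a misleading ranking is low for these particles, although absolute potencies may differ against authentic virus.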